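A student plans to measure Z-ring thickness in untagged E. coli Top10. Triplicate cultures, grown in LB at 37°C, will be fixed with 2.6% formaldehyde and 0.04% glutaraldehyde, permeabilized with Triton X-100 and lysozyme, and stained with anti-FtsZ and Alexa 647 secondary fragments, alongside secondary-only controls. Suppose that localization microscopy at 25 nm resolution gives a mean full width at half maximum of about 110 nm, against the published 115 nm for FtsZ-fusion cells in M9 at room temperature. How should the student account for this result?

I first ask what differs besides the tag. Antibodies hold the dye roughly 10–15 nm from FtsZ, farther than a fusion does, so labelling errors need not cancel. Could they conceal a much thinner ring? The offsets point in many directions and act mostly as blur. Removing 25 nm of resolution in quadrature leaves about 107 nm, and allowing roughly another 25–35 nm of label blur leaves about 101–104 nm. The published value contains blur too, so the mismatch is probably only several nanometres.

I also notice that LB at 37°C gives faster-growing, larger cells than M9 at room temperature, and that fixation and permeabilization could alter the ring. These effects might offset a tag effect, but hiding a large one would require a similarly large opposing change. Nothing here suggests that, and a band of locally associated filaments need not thicken with cell size.

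I would report the result as agreement: native FtsZ forms a band with an apparent thickness of about 110 nm, consistent with the published 115 nm. The 5 nm gap needs no biological explanation. This supports the view that the fusion does not grossly distort thickness, although measuring a small tag or growth effect would require matched conditions and labelling.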